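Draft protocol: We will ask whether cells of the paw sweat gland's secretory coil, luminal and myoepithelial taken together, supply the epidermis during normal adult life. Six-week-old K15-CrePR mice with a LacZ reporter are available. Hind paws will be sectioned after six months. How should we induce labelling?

Comments: One promoter will define the traced population, and promoters can take in additional cell types as tissues mature. That misleads when the additions lie outside the intended group. K15-CrePR appears luminal-selective on postnatal days 5–9 but can include myoepithelial cells in adults, which could spoil a luminal-only trace. Results are mixed among labs, so such a trace needs checking. Here, however, both layers are the target, and ordinary adult induction suits the question.

1. Give RU486 for sixteen days, starting at six weeks, with the usual vehicle controls.
2. Confirm coil labelling in the routine baseline sections.
3. After six months, score coil, duct and epidermis, and report findings for the coil as a whole.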